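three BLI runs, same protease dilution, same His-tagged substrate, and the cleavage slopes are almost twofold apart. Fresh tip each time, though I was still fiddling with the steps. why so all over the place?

Most likely the tips carried different amounts of substrate, especially if you changed the loading or wash times. The slope in nm per second scales with loading, so divide each by its own loading signal and compare the same early window. If they converge, that's your answer.

If not, check the run order. Steadily falling slopes suggest the diluted protease is dying or sticking to the tube, so dilute it fresh each run with 0.02% Tween 20, or 0.1% BSA if your protease won't cut it. Otherwise, suspect changes in shaking, drop versus tube, or short baselines that leave loose substrate washing off. On Ni-NTA near pH 5.5, leaching inflates slopes in a tube but can nearly stop in a 4 µL drop, so there use drops for the final wash, digestion and blank.

Now fix one method: soak tips for 10 minutes, load to the same height, take a two-minute baseline and digest. Run three repeats and subtract a no-protease trace. Agreement within about 10 to 20% is reasonable.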